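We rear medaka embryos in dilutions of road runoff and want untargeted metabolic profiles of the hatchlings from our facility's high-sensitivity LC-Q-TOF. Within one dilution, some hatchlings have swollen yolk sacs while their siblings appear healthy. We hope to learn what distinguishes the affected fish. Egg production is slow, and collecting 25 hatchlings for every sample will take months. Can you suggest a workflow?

Siblings in the same water look different, and putting 25 in a tube would average away that difference. Aim for one scored hatchling per sample. A single zebrafish larva of 96–120 hours can give as many filtered features as ten on a sensitive Q-TOF. Findings vary between laboratories, however, and medaka need their own check.

1. Extract one, two and ten hatchlings per tube. Compare filtered feature counts, precision and the metabolites you care about. Pool only if singles clearly fall short.
2. Select about three dilutions causing 1–20% lethality, also weighing severe effects such as failed hatching.
3. Expose about 16 embryos per dilution in individual wells, with same-clutch controls. Score and freeze survivors separately. Take 8–12 per condition, including swollen and healthy fish.
4. Freeze-dry each fish, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Begin with injections of 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
5. Make a reference from pooled spare controls, diluted to one hatchling equivalent. Give every batch blanks, about five reference aliquots and a 50–200% dilution series.
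6. Retain features whose reference median is at least 2.5 times the blank median. Also require a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. You may lose over nine tenths of raw features.
7. Divide each intensity by its batch's reference median, then by the median of same-clutch controls.

Mark phenotypes on a principal component plot. Severe abnormalities may dominate the early components, so search later ones for runoff effects. Count raised and lowered features at each dilution. If raised features dwindle while lowered ones multiply alongside severe delay, suspect general toxicity and interpret a weaker exposure. The profiles cannot tell you whether a change causes the swelling or follows it.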